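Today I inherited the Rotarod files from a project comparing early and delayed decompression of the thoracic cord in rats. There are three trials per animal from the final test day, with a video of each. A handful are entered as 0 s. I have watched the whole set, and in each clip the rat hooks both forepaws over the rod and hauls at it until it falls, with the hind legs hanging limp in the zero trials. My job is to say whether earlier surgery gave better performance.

Hastily blanking those zeros would remove the worst-affected rats and overstate recovery. I would set a trial aside if the animal had made no effort, as can happen after thoracic injury even with good training, because refusals scored as zero blur group differences. But I saw gripping and effort in every clip, so these zeros mean that the rats could not stay on. I will use the normal scoring, average all three trials for each rat with zeros included, and report the difference between early and delayed surgery with its confidence interval.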